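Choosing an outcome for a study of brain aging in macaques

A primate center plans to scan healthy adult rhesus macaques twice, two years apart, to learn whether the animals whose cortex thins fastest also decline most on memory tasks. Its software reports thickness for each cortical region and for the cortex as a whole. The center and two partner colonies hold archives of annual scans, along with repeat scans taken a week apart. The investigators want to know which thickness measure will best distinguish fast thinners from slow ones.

The usual choice is mean thickness, on the grounds that averaging cancels noise. The flaw is that averaging also cancels real differences in thinning that are specific to particular regions. In healthy adult humans, error and true slope variance shrink in similar proportions, leaving the mean about as reliable as a typical region, or slightly better. That balance may differ in macaques, so estimate both components for every candidate measure.

1. Process all scans with a longitudinal pipeline. Treating each visit separately sacrifices a good deal of reliability.
2. Select comparable animals with at least four scans over more than four years. Remove nonlinear age trends, sex and scanner effects, and fit each animal's slope in percent per year. The variance of these slopes is S. Leftover noise inflates it somewhat, while loss of frail animals lowers it. Avoid two-year slopes, whose spread may be mostly noise.
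3. Calculate the percentage difference within each pair of scans taken a week apart. Half the variance of these differences is E. Pairs from a single session can share errors and make E too small.
4. Sum the squared deviations of the planned scan times from their mean to obtain T. Reliability is S/(S + E/T), assuming linear change and errors independent across visits.
5. Rank the measures by S/E, then repeat with S and E drawn from different colonies. Exact rankings transfer poorly, so favor pooled estimates and distrust a winner that appears only once.
6. For animals with three or more scans, check that squared slope standard errors are close to E/T for their schedules.

Finally, reconsider the interval. Two scans two years apart give T = 2, whereas four years gives T = 8. This quarters the error variance of every slope and will probably matter more than the choice of measure.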